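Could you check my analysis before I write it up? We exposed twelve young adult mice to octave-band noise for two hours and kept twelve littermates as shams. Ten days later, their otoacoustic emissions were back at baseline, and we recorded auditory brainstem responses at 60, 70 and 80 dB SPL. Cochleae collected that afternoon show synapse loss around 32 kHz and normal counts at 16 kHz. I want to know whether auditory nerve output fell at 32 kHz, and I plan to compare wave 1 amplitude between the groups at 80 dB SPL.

A hasty review would send you down to 60 dB SPL, borrowing advice meant for a different lesion. That advice applies when aging or a long-past exposure has thinned synapses across much of the cochlea. In those ears, wave 1 predicts counts better at 60 than at 80 dB SPL, and using only the louder tone undersells the recording.

Your mice were tested ten days after exposure and have a localized lesion. Lower levels are not expected to help with recent focal loss, so go ahead at 80 dB SPL.

Measure wave 1 from its peak to the following trough, blind to group. If you recorded both ears, average them so that each mouse contributes one value per frequency. Compare exposed and sham animals at 32 kHz with Welch's t test, and report the difference with its confidence interval. Show the 16 kHz responses and the emissions alongside it.

Take the synapse numbers from your histology. An equation calibrated on broad loss would tend to overestimate how many survive inside this lesion.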